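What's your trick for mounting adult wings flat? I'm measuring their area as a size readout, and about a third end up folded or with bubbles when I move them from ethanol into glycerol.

Let the wings equilibrate before mounting, and use very little medium. Going straight from ethanol into glycerol creates mixing currents that fold wings and trap air.

- Move the flies from ethanol into PBS with 0.1% Triton X-100 for five to ten minutes, then remove each wing, holding only the hinge.
- Leave the wings in 50% glycerol for about ten minutes.
- Spread 15 to 20 µl of 70 to 80% glycerol on a slide and slip about ten wings into it, well apart. Spinning the glycerol beforehand removes bubbles.
- Smooth out folds from hinge to tip with a fine brush, and remove any attached thorax, which props up the coverslip.
- Lower a 22 mm coverslip slowly from one edge with a needle. Leave a weight of about 10 g on it for an hour, then seal with nail varnish.

If they still fold, transfer wings from isopropanol into Euparal, which also gives permanent slides. For area alone, you can simply let the ethanol evaporate with the wing lying flat and image it dry under a taped coverslip.

Use flies at least a day old so that the wings have hardened, and measure one wing per fly, keeping the sexes separate. Your existing wings with bubbles are usable if the blade is flat and its outline is clear.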